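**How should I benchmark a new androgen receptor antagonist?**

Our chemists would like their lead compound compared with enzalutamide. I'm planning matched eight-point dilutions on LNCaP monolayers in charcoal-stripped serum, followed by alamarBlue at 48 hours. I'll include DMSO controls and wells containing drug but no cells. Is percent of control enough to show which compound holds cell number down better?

**Best answer**

The usual approach treats percent fluorescence as percent cells, and that fails for your reference drug. In this setup, enzalutamide makes alamarBlue climb with dose while DNA and ATP stay put or edge down. Your lead could appear superior simply by inflating the signal less. Whether it inflates the signal at all is something you'll have to measure.

Don't rely on the cell-free wells. Abiraterone acetate causes a similar rise despite a clean blank. I can't say whether enzalutamide's blank will be clean, but a clean one wouldn't validate the assay.

1. Read alamarBlue, then measure DNA in the same wells with PicoGreen.
2. Divide each background-subtracted readout by its DMSO mean.
3. For each compound, divide relative fluorescence by relative DNA. Values above one mean extra signal per unit of DNA.
4. Cross-check with CellTiter-Glo on a second plate, and confirm with direct counts at the top dose.

Even if the dye tracks DNA for your lead, the comparison needs a common scale, so benchmark both compounds on DNA.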